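Calcium imaging through a mouse's cleared skull is meant to report neural activity as changes in fluorescence. But blood absorbs some of the light. When the mouse runs, the image can brighten and then dim independently of calcium, with the brightening possibly due to narrowing vessels.

Fluorescence also tracks crosslinking in gels of silk and tissue matrix. Adding peroxidase and peroxide lowers the matrix's own glow, possibly by oxidation, so crosslinking reads low or negative. A peroxide-free control misses this loss.

In each case, the event being studied also alters the optical background.

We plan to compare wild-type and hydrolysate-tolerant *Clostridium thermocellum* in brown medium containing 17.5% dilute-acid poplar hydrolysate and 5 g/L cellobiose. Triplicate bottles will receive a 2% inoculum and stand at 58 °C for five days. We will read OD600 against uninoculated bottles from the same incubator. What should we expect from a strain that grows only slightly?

This design also relies on a reference in which the process of interest never happens. Background changes driven by that process therefore survive the subtraction.

| Part | Brain | Gel | Culture |
|---|---|---|---|
| Target | Calcium | Crosslinks | Cells |
| Background | Blood | Matrix glow | Liquor colour |
| Disturbance | Running | Reagents | Cell activity |

The analogies cannot tell us the direction, but in this system it is known to be downward. Slight growth may look like stasis or lysis.

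Both strains can lighten poplar hydrolysate enough to read negative, and a flat line may be growth balanced by fading. Unlike the brain's background, this one can be separated with a centrifuge. Read each mixed sample against water, spin it, and promptly subtract its supernatant reading at the same path length and dilution. Do so for every bottle from inoculation onward, since strains may remove different amounts of colour. Check flat or borderline results by cell counts before writing "no growth".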